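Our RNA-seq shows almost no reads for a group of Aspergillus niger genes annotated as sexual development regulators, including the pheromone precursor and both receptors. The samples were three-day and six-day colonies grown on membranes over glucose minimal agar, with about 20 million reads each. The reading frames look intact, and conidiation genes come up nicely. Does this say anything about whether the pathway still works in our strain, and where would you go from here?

It says very little about whether the pathway works. These genes are often barely expressed outside the right conditions, and conidiating colonies on glucose minimal agar are an unlikely place to find them active. Your depth is reasonable, although expression in a few cells would be diluted in a whole colony. Intact reading frames are encouraging, but don't establish function.

First inspect the loci in a genome browser, because the short pheromone precursor gene is easily misannotated or missed in counting. Establish your mating type too, and check public A. niger expression data for conditions that switch these genes on.

I'd then try to induce sclerotia, the structures in which related species form ascospores. Spread 25 to 100 conidia per plate on malt extract agar with 1% (v/v) Triton X-100 at 30°C. The detergent can induce them within a week even in strains that normally make none, but doesn't work on minimal or complete medium. Sample at about days 3, 6 and 14 alongside detergent-free controls, keeping any sclerotia separate, and run RT-qPCR for the precursor, receptors and MAT gene. Include genomic DNA to validate the primers and controls without reverse transcriptase. If no sclerotia form, use oatmeal agar and Czapek yeast autolysate agar with raisins, unsealed and dark at 25 to 30°C for up to three weeks, with a known sclerotium producer alongside.

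Sclerotia alone don't show fertility, and these genes may stay off in them. Increased expression would show that the genes can still respond, while proving function would take receptor deletions with a measurable phenotype, or a cross. If nothing comes up, try a sclerotium-forming wild isolate. I'd leave crosses until last, since A. niger has no routine sexual cycle and failure would tell you little.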